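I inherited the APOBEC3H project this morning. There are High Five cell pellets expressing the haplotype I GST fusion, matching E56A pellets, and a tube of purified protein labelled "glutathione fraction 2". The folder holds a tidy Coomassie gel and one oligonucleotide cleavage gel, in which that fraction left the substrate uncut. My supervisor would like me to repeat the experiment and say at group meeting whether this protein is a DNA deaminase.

Above all, I must test the protein while it is still on freshly washed resin. This fusion can lose all detectable activity on elution, so fraction 2 cannot tell me that the enzyme is inactive. Bound protein also declines in the fridge, which means capture and assay belong in one session.

I'll wash in cold PBS with 250 mM NaCl, first with 1% Triton X-100 and then without. Each tube gets 18 µL of 50% slurry in deaminase buffer and 2 µL of 1 µM fluorescent substrate whose only cytosine follows a thymine. After two hours of mixing at 37°C, I'll take the supernatant through uracil DNA glycosylase, alkali and a denaturing gel. My readout is product divided by product plus uncut substrate, after background subtraction.

I'll believe a band if the E56A and no-glycosylase lanes lack it. A uracil oligonucleotide mixed with beads will confirm that the workup functions.

The evidence for the elution problem is thin, so I'll also elute part of the new batch and test equal protein amounts side by side.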